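What does a repeat actually repeat? When long DNA repeats are sized by PCR amplification, reinjecting one product measures only instrument noise. A new reaction can give different peaks, possibly because few long molecules get copied, so one trace exaggerates precision.

Similarly, a bead carrying opposing molecular motors can tug one way many times, then reverse after being lifted from its track and tumbled. Probably only one patch of motors was engaged. In both cases, the convenient repeat skips the step where much of the variation enters.

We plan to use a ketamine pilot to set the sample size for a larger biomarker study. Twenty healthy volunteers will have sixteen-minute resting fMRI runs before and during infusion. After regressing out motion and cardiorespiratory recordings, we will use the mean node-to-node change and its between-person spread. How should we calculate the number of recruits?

For uncertainty about processing, extra volunteers are like extra injections or tugs: all pass through one pipeline. The calculation could therefore fund a precise measurement of an increase that is probably partly artefact. Since rerunning a fixed regression changes nothing, the informative repeat here needs a different method.

Ketamine's changes are mostly increases after physiological or tissue regression, even with good recordings, and mostly decreases once independent component analysis (ICA) noise is removed. Before sizing the study, process the pilot four ways: ICA plus recordings, ICA alone, recordings alone and tissue signals alone, each with 24 motion terms. Also fit the tissue model with phase-randomised ICA and physiological regressors, which should fail to reproduce the reversal if their number is not responsible. Calculate recruitment under each pipeline, specify the combined one as primary, and base the endpoint on changes that keep their sign.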